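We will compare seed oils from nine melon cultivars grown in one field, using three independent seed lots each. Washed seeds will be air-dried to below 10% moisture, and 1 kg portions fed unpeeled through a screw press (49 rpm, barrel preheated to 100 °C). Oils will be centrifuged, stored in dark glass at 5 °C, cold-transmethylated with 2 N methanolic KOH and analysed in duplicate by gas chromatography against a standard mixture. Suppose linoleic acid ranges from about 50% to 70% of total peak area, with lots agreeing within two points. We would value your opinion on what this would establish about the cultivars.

The barrel temperature of 100 °C draws attention because linoleic acid oxidises more readily than oleic or saturated acids. However, seed passes through a screw press in roughly seconds to minutes, and the oil carries its own antioxidants. Reducing linoleic acid from 70% to 50% of the total would require destroying more than half of it, which takes prolonged, severe heating. Pressing might affect peroxide values, but it cannot plausibly create this spread, particularly when every cultivar is treated alike.

Cold methanolic KOH is suitable for oil from sound, dried seed, and peak area percentages closely approximate the proportions of these fatty acids by mass. A twenty-point range is about ten times the variation among lots, and the common field limits environmental differences.

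The result would establish substantial cultivar differences in seed oil composition under these growing conditions, most plausibly genetic in origin, with linoleic acid predominant throughout. Analyse the three lots as replicates after averaging the duplicates. Cultivars only a point or two apart may be indistinguishable, but the richest and poorest sources would be clearly identified.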